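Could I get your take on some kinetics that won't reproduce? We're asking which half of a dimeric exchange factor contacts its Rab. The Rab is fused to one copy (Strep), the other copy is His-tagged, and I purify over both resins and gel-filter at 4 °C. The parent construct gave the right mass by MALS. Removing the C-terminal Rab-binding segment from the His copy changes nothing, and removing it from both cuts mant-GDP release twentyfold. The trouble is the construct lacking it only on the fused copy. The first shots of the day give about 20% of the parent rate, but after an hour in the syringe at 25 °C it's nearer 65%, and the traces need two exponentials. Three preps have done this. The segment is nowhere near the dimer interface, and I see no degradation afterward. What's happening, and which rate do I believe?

My best bet is that the dimers swap subunits at 25 °C, so provisionally believe the first shots. Contacts with the Rab can help hold the whole assembly together, so even a deletion far from the dimer interface can release the unfused copy. Your purified heterodimer would gradually generate Rab-fused homodimers lacking both segments and intact His homodimers carrying no Rab. The latter are free enzyme that could act on other dimers' Rabs, giving faster, biphasic release. Your other constructs would hide swapping, because each Rab either keeps a segment on its own chain or has none available. The parent's mass doesn't vouch for the mutants, so run SEC-MALS on each after an hour at 25 °C in assay buffer, looking for free homodimer and larger species.

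To check the pairing directly, split a fresh prep, hold half on ice and half at 25 °C for an hour, and pass each over Strep-Tactin. His-tagged protein appearing in the warm sample's flow-through shows that the subunits have separated. Then spike fresh heterodimer with intact, unfused homodimer, about one per four dimers. This matters because swapping only explains the acceleration if that intermolecular reaction is fast enough at your concentration.

If the tags stay together, the next candidate is slow self-association on warming, which would bring Rabs near other dimers' segments. Look for larger species by gel filtration of the warmed sample, and try less protein or more salt. Cold first shots are less likely, given that the other constructs behave, but allow every loading the same few minutes to equilibrate.

For the next run, gel-filter immediately beforehand, keep the stock on ice and load small portions. Record each shot's age, extrapolate to time zero, and repeat over a fourfold concentration range, since an intramolecular rate should stay constant. Fit both phases rather than averaging them, as a growing fast amplitude points to a new population. If the drift is too quick, stabilize the pairing with a single-chain dimer or a heterodimeric coiled coil.

Your early data suggest that the Rab mainly uses the segment on its own copy, and the fully active His-copy deletion is your best evidence, provided it stays intact. Treat 20% as a provisional upper limit, because the excess over the 5% double-deletion baseline could reflect either the partner's contribution or swapping that has already happened. Confirm that the fresh material is intact too, since disassembly itself could lower the rate.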